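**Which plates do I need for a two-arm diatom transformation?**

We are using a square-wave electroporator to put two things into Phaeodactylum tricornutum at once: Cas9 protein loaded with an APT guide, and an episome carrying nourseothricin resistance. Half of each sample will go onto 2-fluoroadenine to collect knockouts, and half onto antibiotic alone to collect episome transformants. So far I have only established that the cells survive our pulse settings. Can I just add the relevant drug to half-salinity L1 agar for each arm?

**Best answer**

Your knockout arm needs one more ingredient, which is adenine at 5 mg/L. Without it you will collect substantially fewer mutants.

People tend to leave it out because cells without APT lack the usual means of using it, or because they fear it will rescue unedited cells. Testing it on wild type reinforces the mistake, since those cells visibly suffer. What counts is how freshly edited cells fare, and they do better with it while the selection stays reliable. The mechanism is still unexplained.

Prepare these three media from your base agar.

- The knockout plates get 10 µM 2-fluoroadenine (1.53 mg/L) and 37 µM adenine (5 mg/L of the free base).
- The episome plates get nourseothricin and less adenine, with 1 mg/L being a workable compromise. Many transformants in this arm still have APT, so the full dose may hurt them.
- The viability plates get no additions.

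After pulsing, rest the cells for roughly 48 hours in nonselective medium to let leftover APT enzyme decay. Take a little for the viability plates and spread all the remainder across your two arms. Vary the density until you know what gives isolated colonies on a clean background.

Expect to wait a couple of weeks at minimum. Restreak the survivors and genotype both copies of APT. Resistance to 2-fluoroadenine does not demonstrate that the episome or any insertion is present, so check those independently.

These amounts and timings have not been optimised, and the evidence for the size of the effect is slim. On your first run, therefore, share the knockout arm evenly between drug plates that contain adenine and drug plates that don't. Put a sample pulsed without guide on each kind too, and confirm that nothing grows. Compare the two using yield = (colonies × proportion verified as edited) / cells spread.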